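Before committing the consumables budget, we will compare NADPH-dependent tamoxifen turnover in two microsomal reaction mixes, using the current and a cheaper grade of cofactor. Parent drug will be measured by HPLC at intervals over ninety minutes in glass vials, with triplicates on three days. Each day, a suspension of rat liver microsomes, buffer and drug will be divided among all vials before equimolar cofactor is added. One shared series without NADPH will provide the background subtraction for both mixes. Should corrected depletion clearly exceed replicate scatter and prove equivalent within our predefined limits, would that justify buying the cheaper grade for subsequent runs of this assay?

Tamoxifen is very lipophilic and sensitive to light, so some parent drug could disappear without being metabolised. Glass does not guarantee freedom from adsorption, but both mixes use the same vials and come from one daily suspension. Surface losses, microsomal binding and enzyme content should therefore be matched.

Is the series without NADPH a fair background? It might not reproduce every nonmetabolic loss in an active incubation. However, the same values are subtracted from both mixes, so any error in them cancels in the absolute difference between grades. It could affect the estimate of turnover itself, but with depletion clearly above scatter, I have little reason to suspect that two inactive mixes are merely agreeing with each other.

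What the blank omits is whatever comes with each cofactor powder. The cheaper grade could contain more oxidised nucleotide or other inhibitory impurities, but any resulting slowdown is exactly what the comparison should detect. For an impurity to hide poor activity, it would have to remove tamoxifen by another route at a compensating rate throughout the time course, which seems far-fetched.

Microsomes can lose activity over ninety minutes, and a single late measurement could conceal different initial rates. Sampling at intervals covers that. Excess NADPH could also mask a modest difference in purity, but that is harmless when future runs will use the same concentration. Three days of triplicates provide a reasonable check on reproducibility, and predefined equivalence limits prevent noisy data from passing simply because a difference is not significant.

I see no convincing reason to change this comparison. If it meets the stated criteria, I am fairly confident that buying the cheaper grade for this assay is justified.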